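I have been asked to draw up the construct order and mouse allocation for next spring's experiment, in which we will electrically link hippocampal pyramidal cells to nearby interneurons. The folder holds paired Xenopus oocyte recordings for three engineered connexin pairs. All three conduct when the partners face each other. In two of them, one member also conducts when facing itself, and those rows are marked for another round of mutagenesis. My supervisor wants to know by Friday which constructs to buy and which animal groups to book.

The order depends on which pairs are selective in a mouse, and this folder cannot settle that. A connexin can couple with itself in oocytes yet show no detectable self-coupling in mammalian cells or animals. We could spend months repairing usable proteins, so I will pause the mutagenesis and let mammalian tests decide on all three pairs.

First I need docking scores. I will transfect separate HEK293FT populations with green or far-red fusions and plate them together. Cells internalize docked junctions and pick up their neighbour's colour, so my score is 100 × dual-labelled cells / transfected cells, excluding doublets. Each variant meets itself, its partner, Cx36 and Cx43, in about six replicates beside known incompatible pairs. I expect roughly 1–3% without docking and 12–25% with it. I must also check membrane localization, or a trapped protein will look selective.

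Next comes dual patch clamp, in cells lacking Cx43 and Cx45 so that native coupling hides nothing. Starting with about ten cell pairs per condition, I will hold at −45 mV and step one cell from −160 to +70 mV. I will compare junctional current at the largest voltage difference with untransfected knockout pairs, using rank-sum tests corrected for multiple comparisons.

A pair goes on the order if the partners conduct and both self-pairings stay at background, with uncertainty tight enough to exclude a leak that matters to us. Unwanted coupling in these cells sends it for redesign. Evidence for the host difference rests on one variant, so our two may well fail again.

For the mice, I need untreated animals, the intended pair, and each variant alone on both sides. Only the intended pair should alter physiology and behaviour. Those readouts can miss weak coupling, so I will also book direct recordings between neighbours expressing the same variant. Coassembly with native Cx36 remains untested.

On Friday I will submit these groups, with the constructs conditional on the cell results.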